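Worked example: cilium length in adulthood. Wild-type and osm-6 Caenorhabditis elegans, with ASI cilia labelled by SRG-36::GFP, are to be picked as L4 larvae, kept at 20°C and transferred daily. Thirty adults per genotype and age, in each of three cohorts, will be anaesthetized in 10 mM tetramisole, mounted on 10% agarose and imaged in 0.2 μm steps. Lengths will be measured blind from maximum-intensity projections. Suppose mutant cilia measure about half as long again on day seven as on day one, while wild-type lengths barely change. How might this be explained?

OSM-6 is a component of intraflagellar transport (IFT) complex B, and its mutants have truncated cilia. An increase in adulthood therefore suggests partial regrowth. If that reading were wrong despite stable wild-type lengths, the error would have to lie in a step that affects old mutants selectively.

One candidate is the projection, which shortens any cilium tilted out of the image plane. To generate a 1.5-fold difference, however, mutant cilia would have to lie roughly 48 degrees out of plane on day one and flat on day seven. Amphid cilia run broadly along the body axis, and mounted worms lie flat. Individual stumps may be misdirected, but such a large, consistent shift is unlikely and would be evident in the stacks.

Another is the marker, since SRG-36::GFP outlines receptor-bearing membrane and does not label the axoneme itself. IFT mutants can accumulate membrane proteins around the ciliary base, and a growing pool there could be counted as length, without any counterpart in wild type. It would have to add half the original length while still resembling a slender cilium. Accumulation at the base would more probably appear as a swelling, distinguishable from distal extension, so this is a less likely explanation. An axonemal marker would confirm the distinction.

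The likeliest explanation is that the truncated ASI cilia really do elongate during adulthood, partly overcoming the assembly defect. Wild-type cilia have already reached their regulated length, whereas mutant cilia remain well short of it and can gain from continued delivery of tubulin. Residual IFT may slowly add material, or age-related changes in chaperone activity and protein turnover may allow impaired IFT complexes to work better. Lengths alone establish neither the mechanism nor restored sensation. Imaging IFT at both ages and comparing with a complete osm-6 deletion would test whether residual OSM-6 activity is required.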